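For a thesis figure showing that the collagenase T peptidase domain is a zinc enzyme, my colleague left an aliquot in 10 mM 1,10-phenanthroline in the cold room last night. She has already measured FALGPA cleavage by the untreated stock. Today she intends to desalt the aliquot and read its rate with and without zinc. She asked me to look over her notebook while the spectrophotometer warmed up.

I recommend restarting with EDTA. Overnight phenanthroline permanently removes about half this domain's activity, even if zinc, calcium or both follow, so her figure could wrongly suggest zinc is irrelevant.

She should chill fresh enzyme overnight with 10 mM EDTA, desalt, and compare no addition, 10 µM zinc, 10 mm calcium and both, normalizing to a mock given both. Only the combination should clearly rescue, raising an already measurable rate roughly fourfold. Since labs report mixed outcomes, she should give her existing aliquot those same additions as a check.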